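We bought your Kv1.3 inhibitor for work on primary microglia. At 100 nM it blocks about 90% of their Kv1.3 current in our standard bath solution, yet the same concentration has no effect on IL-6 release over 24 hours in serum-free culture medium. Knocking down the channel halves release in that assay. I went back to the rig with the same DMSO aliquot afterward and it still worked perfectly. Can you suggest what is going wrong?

My best bet is that 100 nM blocks much less of the current in your medium than in bath solution. Some blockers lose much of their effect within minutes in medium, even without serum, though yours needs testing. Your repeat recording clears the stock, but the diluted compound could still be sticking to plastic, degrading or binding protein. Check your medium's recipe, since many serum-free formulations and supplements, including B-27, contain albumin.

The quickest test is to take the medium to the rig. Compare 0.1, 0.3, 1 and 3 µM in fresh bath solution, in medium after 15 minutes at 37°C, and in medium incubated for 24 hours in your assay plates, with and without cells. Use matching drug-free media as controls, and keep the pH steady with HEPES.

- If block is already poor at 15 minutes, titrate up until you regain it. An albumin-free formulation may help, but neither that nor redosing guarantees block.
- If activity disappears later without cells, suspect adsorption or breakdown. Use low-binding plastics, avoid dilute aqueous intermediates and replenish every 6 to 8 hours, treating vehicle wells identically.
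- If it disappears only with cells, uptake or metabolism is likely. Increase the medium volume or redose.
- If every sample blocks well, exposure is probably fine, and the difference is biological.

In that last case, the remaining 10% of current may be enough, or the cells may need days of suppression, as they get with knockdown. The knockdown could also be acting off target, reducing cell number or removing a function of Kv1.3 that does not require conduction.

For your next plate, I would run 0.1, 0.3 and 1 µM with matched DMSO, starting either 1 or 48 hours before stimulation. Go higher if needed to keep strong block throughout, since a null is otherwise inconclusive. Measure IL-6 at 6 and 24 hours, normalize to viable cells and use a submaximal stimulus, since saturating LPS can hide partial inhibition. Include an unrelated blocker, such as 10 to 100 nM ShK-186, because selectivity becomes less certain at higher doses. Your top dose should also have little further effect on knockdown cells.

If neither blocker works despite sustained block, rescue the knockdown with resistant wild-type and nonconducting channels. Rescue by both points to a nonconducting role, while rescue by neither suggests an off-target effect.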